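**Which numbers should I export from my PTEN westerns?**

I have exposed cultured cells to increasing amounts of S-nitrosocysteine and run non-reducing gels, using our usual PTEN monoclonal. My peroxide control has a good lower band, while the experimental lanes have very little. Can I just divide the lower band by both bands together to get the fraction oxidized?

**Best answer:** That could miss much of the oxidation. Your treatment can produce PTEN that the antibody hardly recognizes, and a peroxide control cannot reveal this.

Look for fading of the upper, reduced band. Normalize it to total-protein stain, never summed PTEN, and report 100 × (1 − treated/untreated) as percent lost. Then split every lysate into vehicle, DTT and ascorbate portions. If DTT brings the band back and ascorbate, verified on a known S-nitrosothiol, doesn't, the missing protein probably contains a disulfide. This behavior is known from one monoclonal in one cell type, so test yours.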